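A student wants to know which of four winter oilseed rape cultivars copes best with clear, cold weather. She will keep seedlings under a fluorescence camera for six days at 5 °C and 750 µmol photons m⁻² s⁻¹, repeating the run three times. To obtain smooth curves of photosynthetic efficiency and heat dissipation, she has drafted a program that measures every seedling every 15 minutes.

**Question 1. The usual approach matches the interval to the kinetics, but overlooks what measuring does to the plant. Why does that matter here?**

Each reading uses a saturating pulse. Although pulses add under 1% to the daily light, measuring more often than hourly can substantially inhibit chilled Arabidopsis. Possibly each pulse floods the electron carriers while cold slows carbon fixation and repair. She could mistake the resulting decline for cold injury.

**Question 2. What should she program and calculate?**

She should start with 60 minutes between measurements. Before cooling, she raises the light in stages, allows a day of acclimation and records a warm baseline day.

Before each dawn, she measures Fo and Fm for Fv/Fm = (Fm − Fo)/Fm. Hourly F′ and Fm′ in the light give ΦPSII = (Fm′ − F′)/Fm′ and non-photochemical quenching, NPQ = Fm/Fm′ − 1. Using that morning's Fm leaves out quenching that lasts overnight.

To split NPQ, she follows each reading with two minutes of darkness and another pulse, giving Fm″. Longer darkness may itself cause stress. Fast NPQ is Fm/Fm′ − Fm/Fm″. Slow NPQ is Fm/Fm″ − 1, and includes zeaxanthin-related quenching, chloroplast movement and photoinhibition.

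**Question 3. How can she tell whether to trust the ranking?**

The hourly limit rests on thin evidence and may differ in rape. She should give extra seedlings identical cold and light but measure them only before dawn, comparing Fv/Fm daily and ΦPSII once at the end. If the hourly group falls behind, she lengthens the interval. Faster sampling requires a six-day pilot showing no penalty with her pulse settings, and rapid kinetics belong on separate seedlings.

She should also include reference lines in every run, estimate the variance due to run and cultivar, and distrust comparisons across runs for traits where run dominates.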